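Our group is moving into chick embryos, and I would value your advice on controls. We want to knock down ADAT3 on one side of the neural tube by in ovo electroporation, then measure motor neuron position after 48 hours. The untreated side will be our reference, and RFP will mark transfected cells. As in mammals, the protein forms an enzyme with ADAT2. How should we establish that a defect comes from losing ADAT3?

You will want a rescue, and its design should reflect that the thing being lost is a complex. Flooding a cell with one constituent can yield mostly unassembled protein, because the other is still made at its ordinary rate.

Added ADAT3 would be relying on the embryo's ADAT2. In mouse cortex that isn't enough for rescue, probably because unpaired ADAT3 aggregates. Chick cells may differ, but if they behave similarly, a simple add-back would make a real defect look like an artefact.

Plan for co-expression from the outset, since an untargeted partner may still be limiting. First compare soluble and total chick ADAT3 with and without added ADAT2. Then electroporate the hairpin with empty vector, resistant ADAT3, ADAT2 or both, using matched promoters. Include a non-targeting hairpin, and check ADAT2 and the pair without knockdown. Work out the dose in chick, with ADAT2 present. If ADAT3 alone fails, withhold any off-target verdict until you have scored the pair, whose success would support specificity.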